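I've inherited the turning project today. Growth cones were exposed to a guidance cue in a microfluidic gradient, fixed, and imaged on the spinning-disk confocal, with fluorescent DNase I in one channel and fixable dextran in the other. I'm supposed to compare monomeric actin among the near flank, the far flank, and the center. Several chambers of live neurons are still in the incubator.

I should extract cue-exposed sister cells alive, using 1% Triton in cytoskeleton-stabilizing buffer for 3–5 minutes, then wash, fix, stain, and image them alongside fixed-first cells. DNase I also sticks to pointed ends and mitochondria, and neither optical sectioning nor dextran removes that signal. Each region's residual fraction is its mean background-subtracted DNase I intensity after extraction divided by that in fixed-first cells. If the organelle-packed center retains most, as sparse evidence suggests, DNase I/dextran probably undersells flank enrichment. If one flank retains more, the asymmetry may not be monomer.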